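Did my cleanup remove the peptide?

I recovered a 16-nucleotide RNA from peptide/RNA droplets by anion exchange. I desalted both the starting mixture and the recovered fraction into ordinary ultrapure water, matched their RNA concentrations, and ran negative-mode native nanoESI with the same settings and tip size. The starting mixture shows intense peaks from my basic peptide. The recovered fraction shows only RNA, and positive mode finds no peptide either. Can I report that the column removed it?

Yes, down to your detection limit. A missing peptide would be suspect if you had sprayed from D₂O, which can nearly erase peptide signals in negative mode while leaving RNA visible, apparently through sodium adduction. That would call for a matched run in H₂O. Your samples were already in ordinary water, however, and the starting mixture shows that the peptide responds well there. Read the spectra as usual and report that no peptide was detected after purification. If you need a numerical limit, spike known amounts into the recovered fraction.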